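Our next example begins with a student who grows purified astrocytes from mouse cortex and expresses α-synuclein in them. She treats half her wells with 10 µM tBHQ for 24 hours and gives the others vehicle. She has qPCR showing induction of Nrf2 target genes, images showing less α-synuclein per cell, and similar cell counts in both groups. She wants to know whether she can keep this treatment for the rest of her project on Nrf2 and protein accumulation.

Think about when tBHQ misleads us. Cortical neurons repress Nrf2 and have weak antioxidant defences. Even after you lift that repression, tBHQ can switch on Nrf2 targets and leave α-synuclein where it was, possibly because the compound's own oxidative stress cancels the benefit. In those cells, you would compare activators at equal Nrf2 activation and take one that leaves the stress gene Jun quiet, usually nanomolar CDDO-TFEA.

Now look at what she is growing. These are astrocytes. They already express Nrf2, they are well defended against oxidants, and 10 µM tBHQ is known to lower their α-synuclein. There are no vulnerable neurons in her dish and there is no repression to lift, so she has no reason to change compounds or add trichostatin A.

She should therefore carry on with tBHQ and read her result at face value. She should repeat it in independent preparations, normalise to vehicle, and check that the reduction disappears in Nrf2-knockout astrocytes. If it does, she can report that activating Nrf2 lowers the α-synuclein burden in this cell type.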